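Shine red light on retinal pigment cells in buffer containing pyruvate, and their nitric oxide signal rises. Leave out the fuel and nothing changes. Supply succinate and it falls, possibly because the fuels enter respiration at different points.

Now take a Corynebacterium mutant that cannot make lactate. In oxygen-limited fermentors without urea, it looks crippled. Add urea and it grows well, perhaps because it was short of nitrogen or carbon dioxide. Both times, what we credit to the treatment depends on the feeding.

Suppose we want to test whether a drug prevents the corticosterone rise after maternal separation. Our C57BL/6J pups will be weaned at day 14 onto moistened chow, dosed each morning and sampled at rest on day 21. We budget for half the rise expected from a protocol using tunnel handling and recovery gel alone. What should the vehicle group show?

Notice that we are carrying an expectation from one food to another. Where a shortage helps create an effect, relieving it can remove the effect altogether. Diet is our buffer or broth, and separation is our light or mutation. Low-protein, vitamin-free gel lowers weight and raises corticosterone, perhaps through malnutrition. Chow leaves both near control values, so our drug may have nothing to prevent.

Halving the estimate won't rescue us. Pilot separated pups on each diet against normally reared controls, with several litters each. Then either use gel, with humane endpoints for poor growth, and call it combined separation and nutritional stress, or keep chow and consider stress reactivity instead.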